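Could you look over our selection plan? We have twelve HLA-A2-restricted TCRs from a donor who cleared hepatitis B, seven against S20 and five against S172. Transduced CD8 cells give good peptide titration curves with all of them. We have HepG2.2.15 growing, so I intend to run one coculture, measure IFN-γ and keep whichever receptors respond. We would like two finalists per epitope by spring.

Screen from the outset on targets that differ in both envelope level and cell background. An S172 TCR can miss HepG2.2.15 and still recognize infected liver cells, so your plan could cost you all five. Low antigen combined with modest avidity may explain this, and background may contribute. Neither your peptide curves nor good S20 responses would warn you.

1. Make HeLa stably expressing HLA-A2 and transiently transfect it with full-length S matching your epitopes. Run it alongside high-envelope HepG2-SML and HepG2.2.15. Include mock-transfected HLA-A2 HeLa and parental HepG2. This panel matters more than anything below.

2. Titrate effector-to-target ratios from 1:1 to 1:50, counting only TCR-positive cells. Measure both IFN-γ and target viability, because killing can come with little cytokine. Allow 72 hours for the hepatoma lines.

3. Treat a target as informative for S172 only once some S172 TCR responds to it antigen-specifically, and judge S20 separately. If a whole group fails, try both more antigen and another background.

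4. Discard a receptor for nonrecognition only when it fails on a target validated for its own epitope. Also discard any that react to antigen-negative cells.

5. Rank the remainder within each epitope. CD8 peptide curves can be nearly identical, so test purified, transduced CD4 cells for coreceptor independence. Rely on function, since multimer staining can mislead either way.

6. Confirm finalists on infected, differentiated HepaRG with HLA-A2 introduced, because HeLa shows only that the epitope can be processed. Remove hydrocortisone when adding T cells and stop at about two days, as the targets tolerate this poorly. Measure IFN-γ, ALT, HBeAg and viral DNA. Report DNA per well, since T cell proliferation distorts per-cell values.

Evidence for this miss is thin and confined to S172, and none of these lines proves presentation in patients' hepatocytes. Your panel will show whether it affects your receptors.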